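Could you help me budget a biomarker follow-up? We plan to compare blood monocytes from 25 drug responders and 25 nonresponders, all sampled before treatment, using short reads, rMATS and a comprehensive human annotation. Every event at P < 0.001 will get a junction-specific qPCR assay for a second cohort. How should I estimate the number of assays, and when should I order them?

People will ask whether the drug itself caused the differences, but sampling before treatment disposes of that.

Your budget, though, depends on a hit count that partly reflects how many possibilities the software is offered. An option that isn't in the sample can still score, probably on signal belonging to a real one that overlaps it.

A comprehensive annotation offers rMATS many isoforms that monocytes don't make, and it builds events from them. Expect more hits, some real and some structurally false, even at your cutoff. You could end up buying assays for junctions that aren't there and blaming their failure on the second cohort.

Hold the order until both paths of each hit have been verified. Rerun the same alignments with only the isoforms supported in either patient group, and match by coordinates to flag hits that depend on the broad annotation. Don't simply drop those, because some are likely to be real. Pool the groups and require split reads across every defining junction. Budget from the number that pass, and confirm the leading candidates by RT-PCR on discovery RNA before ordering the rest.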